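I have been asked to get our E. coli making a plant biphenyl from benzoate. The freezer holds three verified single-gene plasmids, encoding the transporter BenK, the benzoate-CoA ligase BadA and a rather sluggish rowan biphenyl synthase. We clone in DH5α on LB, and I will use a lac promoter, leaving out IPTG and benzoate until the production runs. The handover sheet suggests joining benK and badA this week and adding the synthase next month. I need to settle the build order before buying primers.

The two-gene plasmid looks easier, but I may never recover it intact. My promoter leaks, and yeast extract probably supplies traces of usable substrate. E. coli cannot metabolize benzoyl-CoA, so even slow formation could lock up its small CoA pool. I will therefore assemble all three genes together. The synthase releases CoA, and its sluggishness should be acceptable because it only has to match a trickle. CoA depletion is an inferred explanation, which I could probe by comparing recovery of the two-gene assembly on LB and defined medium.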